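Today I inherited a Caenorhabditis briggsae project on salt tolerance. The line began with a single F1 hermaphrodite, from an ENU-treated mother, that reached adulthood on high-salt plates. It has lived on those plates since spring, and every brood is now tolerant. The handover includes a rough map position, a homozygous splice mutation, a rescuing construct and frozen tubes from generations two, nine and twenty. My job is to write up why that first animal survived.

I notice that the sequence and rescue describe the descendants, while the founder was presumably heterozygous. If the splice allele is a recessive loss of function, one copy should not have saved it. A second heterozygous recessive mutation in the same pathway could have. Salt would then favor splice homozygotes, which need no help, and a partner in an essential gene would drain away. With nothing maintaining it, only about 6% of fertile animals would carry it after five selfings.

So I will sequence generation two against the parent and keep heterozygous calls, even at low fractions. Absence from generation twenty will disqualify nothing. I will knock down all mapped candidates in wild type on salt, injecting the RNA because feeding works poorly in this species, and treat negatives as uninformative.

Evidence for this kind of loss is slim, and my allele might really be dominant. I can settle that by recreating it and testing both zygosities. If heterozygotes fail, I will compare many double heterozygotes with each single at the original salt concentration. Any lethal partner goes over a balancer, and I will genotype it after thawing.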